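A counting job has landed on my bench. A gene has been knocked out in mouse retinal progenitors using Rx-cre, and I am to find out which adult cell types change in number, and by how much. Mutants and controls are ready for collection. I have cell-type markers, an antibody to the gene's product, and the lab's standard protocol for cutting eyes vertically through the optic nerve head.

An adult count reflects what happened in many progenitors, some of which may have escaped recombination and produced normal descendants. With Rx-cre, those escapes can be regional, leaving nasal retina fully deleted and the rest patchy. Our vertical, dorsoventral cut would miss the cleanest tissue. Any cell-autonomous loss would be scaled down by roughly the fraction recombined, and an essential gene could seem optional.

I therefore need an orientation mark on every eye before it comes out, along with a record of its side. Wholemounts stained for the gene's product will show me where deletion is complete. I cannot skip this, because the nasal pattern is thinly documented and our animals may differ.

If it holds, I will cut nasotemporally, compare nasal fields at matched distances from the nerve head, and present temporal fields apart. If deletion proves uniform, any consistent plane will do.

For each depleted type that normally makes the protein in adulthood, I will check whether the remaining cells still make it. Indirect losses need not track deletion, so I will also survey all four quadrants.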